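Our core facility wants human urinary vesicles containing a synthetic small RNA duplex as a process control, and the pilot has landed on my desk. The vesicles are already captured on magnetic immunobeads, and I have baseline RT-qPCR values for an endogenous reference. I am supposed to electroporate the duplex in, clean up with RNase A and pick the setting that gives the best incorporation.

I cannot rank settings if most of the signal comes from the beads. They adsorb duplex RNA, and enough escapes ordinary cleanup to make all conditions look alike.

So poly(A) carrier goes in first, at 25 µg/mL for 5 minutes at room temperature, and stays when I add duplex to 10 ng/µL. Stem-loop TaqMan detection will tolerate it. My series should cover 0, 1 and 3 kV/cm, with a buffer-only arcing test, because stopping at 1 could miss better loading.

Recovery takes 45 minutes in 5 mM EDTA on ice. One wash in 200 µg/mL RNase A and 20 minutes in a fresh portion complete the cleanup.

My score is E^ΔCt for the duplex divided by E^ΔCt for the reference, using each assay's amplification factor and unpulsed minus pulsed Ct.

Urine is an extrapolation, so I should compare unpulsed beads with and without carrier and check encapsulation using detergent and nuclease. Eluting the loaded vesicles is untested and needs its own pilot.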